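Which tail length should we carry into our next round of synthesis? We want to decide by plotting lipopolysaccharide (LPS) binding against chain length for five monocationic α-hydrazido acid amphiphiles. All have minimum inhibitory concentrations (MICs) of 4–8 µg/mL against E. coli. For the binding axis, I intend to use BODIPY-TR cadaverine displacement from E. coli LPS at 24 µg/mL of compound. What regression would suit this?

Fix the binding axis before fitting anything. For these amphiphiles, fluorescence peaks near the MIC and drops at two to three times it, even without reaching their critical micelle concentration. Analogues drop by different amounts, so your plot could favour the wrong tail.

Run each from one eighth to four times its MIC, with and without LPS, and keep doses below any peak. If the LPS-free signal also drops, go lower or change assays. Lacking that check, first try one eighth, one quarter, one half and one times the MIC. Then plot responses at one molar concentration that lies on every compound's rising portion.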